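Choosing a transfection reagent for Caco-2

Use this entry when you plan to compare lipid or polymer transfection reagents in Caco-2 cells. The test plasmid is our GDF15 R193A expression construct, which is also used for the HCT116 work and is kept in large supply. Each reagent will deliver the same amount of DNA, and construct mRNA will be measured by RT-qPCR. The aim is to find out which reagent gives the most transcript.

Use the plasmid as it is. R193A needs extra validation when a conclusion rests on its product staying unprocessed. It shifts secreted GDF15 toward precursor in HCT116, SW480 and LoVo, but still gives a mature-sized band in Caco-2, so a precursor-only claim would call for comparing tagged wild type and mutant in the host's medium. This procedure measures mRNA, and nothing in the ranking depends on which protein form is present.

1. Seed all wells from one cell suspension at the same density. Confluence affects uptake and would otherwise be confused with reagent performance.

2. Transfect replicate wells with each reagent according to its instructions, using one plasmid preparation throughout. This keeps DNA quality constant. Include untransfected wells to reveal background signal.

3. Harvest every well at the same interval after transfection, because transient expression changes with time. Note any obvious cell loss, which matters when choosing a reagent for routine use.

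4. Extract RNA and treat it with DNase. Leftover plasmid is a PCR template and can inflate the apparent transcript level.

5. Reverse-transcribe equal amounts of RNA, and include reactions without reverse transcriptase. These show whether plasmid DNA still contributes.

6. Amplify with a primer pair that has one primer in a transcribed, vector-specific region, so that endogenous GDF15 mRNA is not counted. Measure a stable reference gene to correct for input.

7. Subtract the reference Ct from the construct Ct to get ΔCt, then subtract the ΔCt of the current reagent to get ΔΔCt. With both assays near full efficiency, relative expression is 2^(−ΔΔCt).

8. Repeat on separate days, since transfection varies between cultures, and rank the reagents.

No medium blot or motif search is required for this job. Adopt the reagent that consistently gives the most construct mRNA while leaving the cells healthy.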